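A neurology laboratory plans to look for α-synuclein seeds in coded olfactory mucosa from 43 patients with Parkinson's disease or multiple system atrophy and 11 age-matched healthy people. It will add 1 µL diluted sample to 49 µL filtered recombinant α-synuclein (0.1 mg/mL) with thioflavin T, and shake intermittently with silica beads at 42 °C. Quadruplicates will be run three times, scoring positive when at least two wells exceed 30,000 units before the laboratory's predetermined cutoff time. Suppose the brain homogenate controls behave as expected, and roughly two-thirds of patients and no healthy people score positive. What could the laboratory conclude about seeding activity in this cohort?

My first question is whether the fluorescence could arise without seeds. Recombinant α-synuclein shaken with beads at 42 °C can eventually aggregate by itself, and nasal material might alter that rate. To explain this result, though, spontaneous aggregation would have to favour patients strongly while sparing every healthy sample. With coded samples, a predetermined cutoff, repeated runs and well-behaved brain controls, I find that unlikely. The healthy mucosa is especially useful because it tests the same kind of tissue.

I also wonder about the negative third. Seeds may be patchily distributed, sampling can miss olfactory epithelium, and mucus or blood can inhibit amplification. With only 1 µL of diluted sample per well, some false negatives are plausible. However, these would lead me to underestimate how many patients carry seeds, and would leave the positives intact.

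Then I ask how much eleven controls can tell me. Roughly 29 of 43 against none of 11 is far beyond a plausible chance difference, although zero of eleven remains compatible with a true positive rate of up to about a quarter. That limits claims about diagnostic specificity without threatening the group comparison.

I would conclude that α-synuclein seeding activity is detectable in the olfactory mucosa of roughly two-thirds of these patients and is associated with disease in this cohort, with none detected in the healthy participants under these conditions. A negative result does not exclude synucleinopathy, and positivity alone does not distinguish Parkinson's disease from multiple system atrophy.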